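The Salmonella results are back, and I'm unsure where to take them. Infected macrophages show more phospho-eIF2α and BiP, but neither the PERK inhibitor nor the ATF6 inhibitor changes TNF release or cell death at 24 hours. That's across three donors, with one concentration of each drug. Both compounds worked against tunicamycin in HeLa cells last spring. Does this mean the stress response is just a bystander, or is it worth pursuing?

It's worth one more focused round, because you haven't yet shown that either drug works in these macrophages. I'd consider three explanations, in this order.

1. The drugs may not be inhibiting their targets, since HeLa doses don't always transfer and stocks age. Test fresh stocks at about 0.3, 1, 3 and 10 times your concentration against tunicamycin in macrophages, checking viability. Read PERK phosphorylation and ATF4 for PERK, and BiP mRNA for ATF6. Do this first, in one donor.
2. Your readouts may miss the effect. TNF and Salmonella-induced death can both plateau well before 24 hours. Sample at 2, 6 and 24 hours, add a lower MOI, and count intracellular bacteria by gentamicin protection, comparing within donors.
3. The phospho-eIF2α may come from GCN2, HRI or PKR. If it persists during infection at a validated PERK inhibitor dose, try 200 nM ISRIB, which acts downstream of all four kinases. Judge that by ATF4, since phospho-eIF2α won't fall.

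If you're using GSK2606414 or GSK2656157, both also inhibit RIPK1, so confirm any effect with AMG PERK 44.

If verified inhibition, alone and combined, still changes nothing, I'd call these branches dispensable for those outcomes. Before dropping the project, check XBP1 splicing and try 4µ8C, because IRE1 has the better-established link to macrophage cytokine production.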